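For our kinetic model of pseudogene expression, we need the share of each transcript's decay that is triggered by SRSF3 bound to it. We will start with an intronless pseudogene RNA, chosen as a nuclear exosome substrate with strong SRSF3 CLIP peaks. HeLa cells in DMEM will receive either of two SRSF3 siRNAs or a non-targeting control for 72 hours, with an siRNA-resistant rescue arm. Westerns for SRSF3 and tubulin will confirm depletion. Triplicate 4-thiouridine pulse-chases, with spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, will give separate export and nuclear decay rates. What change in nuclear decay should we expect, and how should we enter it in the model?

We want the decay caused by SRSF3 sitting on this RNA. If bound SRSF3 recruits the exosome, depletion should slow nuclear decay, although CLIP peaks tell us nothing about how much. SRSF3 also promotes export, but we measure that separately, so retention need not be mistaken for stabilisation.

What else are our treatments doing? At high doses 4-thiouridine disturbs rRNA processing, but a modest pulse shared by every arm is unlikely to create the difference. Transfection stress is covered by the non-targeting control, and off-target silencing by the two siRNAs and rescue. Spike-ins protect us from shifting reference transcripts.

That leaves the knockdown itself. Over 72 hours, losing SRSF3 changes the splicing, polyadenylation and export of many RNAs, including those encoding other RNA-processing factors, and slows proliferation. We could therefore alter both the supply of exosome machinery and the load of substrates competing for it. Our RNA was chosen as an exosome substrate, so it could be stabilised even if its own bound SRSF3 did nothing. Rescue would reverse the direct and indirect effects together, and the two westerns cannot distinguish them. Entering the fractional drop as the binding-triggered share thus risks building a cell-wide effect into every transcript's parameter.

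To separate them, we need to remove binding from this RNA while leaving the cell intact. We can express wild-type and binding-site mutant versions from the same genomic site and run the same pulse-chase. Mutations have their own side effects, so we should confirm loss of binding by CLIP-qPCR and run both versions under knockdown, where a difference due to SRSF3 should largely disappear.

We expect slower decay of unknown size, then, and take the parameter from the mutant comparison. We write nuclear decay as a basal rate, given by the mutant, plus a binding-dependent rate, given by wild type minus mutant in undepleted cells. That difference divided by the wild-type rate is this transcript's share of nuclear decay. The knockdown alone gives only the net effect of losing SRSF3.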